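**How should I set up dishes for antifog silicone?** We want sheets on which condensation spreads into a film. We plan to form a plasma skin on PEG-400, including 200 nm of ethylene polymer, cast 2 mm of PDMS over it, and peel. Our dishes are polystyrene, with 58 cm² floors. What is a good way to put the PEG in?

**Best answer:** You will be pouring something heavy onto a delicate film with only liquid beneath it. A wrinkled film can probably bear that if its troughs touch the bottom, whereas one floating clear may tear and sink.

Your film is the plasma skin, and your load is the PDMS. With more than roughly 50 μm of PEG, you will peel off hydrophobic silicone, see condensation bead, and perhaps abandon the antifog idea untested.

The PEG must be only 20–30 μm deep, so flood and drain. Activate the dish with Ar/O2 plasma, weigh it, and add about 6 g. Tip it until the opening faces downward at about 35°, and drain under vacuum, starting with 60 minutes. Reweigh, and adjust the time until 0.13–0.20 g remains before you form the skin.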